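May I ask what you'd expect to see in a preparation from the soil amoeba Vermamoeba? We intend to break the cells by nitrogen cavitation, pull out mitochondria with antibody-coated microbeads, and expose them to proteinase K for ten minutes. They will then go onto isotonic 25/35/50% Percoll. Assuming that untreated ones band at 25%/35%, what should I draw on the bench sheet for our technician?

The step that complicates your drawing is the proteolysis, since it can change what each particle carries into the gradient. Band position reflects the average density of a particle and all its passengers. If light passengers are let go, the remainder comes to rest further down.

Your mitochondria may well bring along shreds of other organelles, bound through proteins that the enzyme can reach. A sheet showing only the untreated position could then direct your technician to a depleted fraction, with the real product dismissed as debris.

In Acanthamoeba, brief proteinase K digestion takes intact mitochondria from 25%/35% to 35%/50%, probably for this reason. They don't rise through loss of beads, which have no effect on the interface reached. The evidence is limited to one strain, so for Vermamoeba I can offer only a suspicion, and a preparation with little adhering membrane might stay put.

Draw both interfaces, and mark each for collection. Have the technician load treated and untreated portions on matching gradients, each with 2 mL of 50% Percoll at the bottom, and spin at about 42,000 g for an hour at 4 °C. Test all four fractions for mitochondrial and contaminant markers, check the membranes by electron microscopy, and finalise the drawing from those results.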